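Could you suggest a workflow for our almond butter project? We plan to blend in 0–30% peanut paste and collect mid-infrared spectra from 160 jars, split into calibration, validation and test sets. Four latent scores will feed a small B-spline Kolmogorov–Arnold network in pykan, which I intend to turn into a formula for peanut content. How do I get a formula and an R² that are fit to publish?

Budget for many conversions. On tahini infrared spectra, pykan 0.2.8 can return excellent or useless equations from identical runs at one seed, while the network's R² stays put. That is not established for almond butter, so these repeats will be your check.

1. Run the pipeline at ten seeds. Repeat it about six times at three of them, including the seed you will publish.
2. Before each conversion, pass all the calibration samples through the network. Afterwards, refit the constants for 200 steps with the sparsity penalty off, and save the equation at once.
3. On the validation jars, calculate R² against peanut content and fidelity to the network, 1 − Σ(e − n)²/Σ(n − mean(n))², where e and n are the equation's and network's predictions. Rejecting fidelity below 0.5 screens out disasters.
4. Report within-seed and between-seed spreads separately, with failure counts.

If repeats agree, report that your seeds reproduced. If they differ, first try converting from one checkpoint with every random generator reset. Either way, select a saved equation by validation accuracy and fidelity, and then measure its R² on the test jars.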